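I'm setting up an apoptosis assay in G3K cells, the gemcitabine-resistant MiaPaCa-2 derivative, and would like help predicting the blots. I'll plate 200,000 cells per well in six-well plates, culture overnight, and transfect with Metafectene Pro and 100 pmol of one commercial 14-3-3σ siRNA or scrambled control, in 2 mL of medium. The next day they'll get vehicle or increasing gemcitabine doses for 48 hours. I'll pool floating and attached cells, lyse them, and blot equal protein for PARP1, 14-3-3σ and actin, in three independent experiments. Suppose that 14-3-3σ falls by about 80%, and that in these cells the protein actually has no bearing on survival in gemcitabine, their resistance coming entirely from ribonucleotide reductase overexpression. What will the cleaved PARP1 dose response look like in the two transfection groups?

Cleaved PARP1 reports caspase activity, which follows once gemcitabine causes enough replication damage. Excess ribonucleotide reductase raises the dose required, partly by sustaining the dCTP pool that competes with the drug. If 14-3-3σ has no role in survival, removing 80% of it leaves that threshold unchanged.

The main way for the groups to diverge is off-target silencing. The siRNA is at 50 nM, enough for seed-mediated repression of other transcripts, and a scrambled control does not share its seed. Such repression is usually modest, however, often less than twofold per gene. To shift the dose response clearly, it would have to reduce the overexpressed reductase substantially or alter drug activation or the apoptotic threshold. Some sequences do this, but it is not the likeliest outcome for any one siRNA. It would become a leading explanation if a difference appeared, at which point a second sequence or a rescue would be needed.

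Transfection itself could also cause some apoptosis. Both groups receive the same lipid and RNA load, so this should add a similar faint background to each. Pooling floating and attached cells prevents selective loss of the dying population.

The two dose responses should therefore look essentially the same. The 89 kDa fragment should be faint with vehicle and low doses, then increase in parallel, with some loss of the 116 kDa band, once doses overcome the resistance. If the series never reaches that level, both groups will stay near baseline. Actin should be even, and only 14-3-3σ should differ consistently.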